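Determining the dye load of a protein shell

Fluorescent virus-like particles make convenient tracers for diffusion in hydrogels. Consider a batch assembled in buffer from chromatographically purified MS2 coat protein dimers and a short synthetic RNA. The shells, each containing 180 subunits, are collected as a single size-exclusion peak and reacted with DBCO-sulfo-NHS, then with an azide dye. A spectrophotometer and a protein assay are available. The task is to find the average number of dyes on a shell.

A bulk average can be assigned to the particle of interest provided that nothing else holds much of the label. This condition can fail for enveloped Gag particles harvested from culture medium, because extracellular vesicles purify alongside them and may take up most of the dye. The present shells were assembled from purified components, so there is no vesicle population. The ordinary degree-of-labelling calculation applies.

1. Prepare a parallel control that receives the azide dye but no DBCO reagent. This measures dye that sticks to the shells or survives the cleanup.

2. Remove free dye from both samples by size exclusion, and collect the fractions containing intact shells.

3. Read each sample at the dye's absorbance maximum against a buffer blank, staying within the linear range. Use unlabelled shells at the same concentration to correct for any scattering.

4. Calculate the molar dye concentration as A/(εl), where A is the corrected absorbance, ε is the dye's molar absorption coefficient and l is the path length. Allow for any dilution.

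5. Measure protein in the same fractions with an assay in which the label does not interfere, preferably using coat protein as the standard. Uncorrected absorbance at 280 nm is unsuitable because RNA, DBCO and dye all contribute.

6. Divide the protein mass concentration by the subunit molar mass, and then by 180, to obtain the molar concentration of shells.

7. Divide dye concentration by shell concentration for each sample, and subtract the control ratio from the labelled ratio.

8. Repeat with independent reactions, and report the mean and its spread.

The result is the mean number of dyes per shell. Individual shells will vary around it, but there is no second kind of particle to which the signal could belong. Neither a mock culture nor a vesicle correction is needed before the diffusion work begins.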